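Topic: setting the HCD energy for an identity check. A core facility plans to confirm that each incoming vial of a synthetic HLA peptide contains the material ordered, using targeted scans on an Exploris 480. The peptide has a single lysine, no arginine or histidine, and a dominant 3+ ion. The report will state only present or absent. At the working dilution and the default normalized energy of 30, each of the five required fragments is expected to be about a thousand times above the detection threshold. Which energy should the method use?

Keep the energy at 30 and run the check as usual. Tuning becomes important when an assay is short of signal, especially for a precursor whose charge is greater than its total of Arg, Lys and His. Those ions tend to peak at lower energies, in some cases the mid-teens, and trace assays call for a sweep from 4 to 42 for each charge state.

This 3+ ion with one lysine belongs to that group, and it might well give stronger fragments at a lower setting. However, the task is detection alone, and every required fragment has about a thousandfold margin at the default. Extra intensity could not change the answer, whatever the reason for the lower optima, so a sweep would spend instrument time without improving the report.

Run a blank to exclude carryover, then inject the diluted sample. Confirm the precursor mass, the retention time and the five fragments against a reference acquired at the same energy. Report the peptide as present when they match, and leave the method at 30.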